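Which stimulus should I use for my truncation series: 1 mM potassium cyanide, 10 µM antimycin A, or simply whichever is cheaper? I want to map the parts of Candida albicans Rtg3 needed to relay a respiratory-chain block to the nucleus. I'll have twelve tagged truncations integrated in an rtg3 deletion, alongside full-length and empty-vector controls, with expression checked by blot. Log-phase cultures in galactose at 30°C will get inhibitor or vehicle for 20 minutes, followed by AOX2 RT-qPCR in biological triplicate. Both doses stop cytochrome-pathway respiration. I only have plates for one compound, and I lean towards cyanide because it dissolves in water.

Both compounds stop the cytochrome pathway, but your map depends on AOX2 rising because of that block and through Rtg3, so what else each one does matters more than its price.

Cyanide binds many metalloproteins besides cytochrome oxidase. At 1 mM it can inhibit catalase and copper-zinc superoxide dismutase, and it is a small, reactive toxin that the cell may sense in its own right. Since alternative oxidase is the cell's way of surviving cyanide, AOX2 is just the gene that could have a separate route of induction. I can't say that it does, but any such route could give you a healthy signal in the empty-vector strain and make dead truncations look functional. Your controls would reveal that, though only after the plates were spent.

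Its solubility is also less convenient than it looks. With a pKa near 9.2, cyanide is almost entirely HCN in yeast medium, so it can escape from a shaken culture and reach vehicle wells on a shared plate. Reaction with galactose worries me less, since twenty minutes allows little time for it and you know the dose stops respiration.

Antimycin acts at complex III at a hundredth of the concentration and stays where you put it. It does promote superoxide formation there, which could recruit oxidative stress regulators, but that signal at least originates at the blocked chain. It sticks to plastic, though an effective 10 µM dose makes that a minor concern. It also needs a solvent, and ethanol is a respiratory substrate for Candida, whereas 0.1% DMSO should do little and is covered by your vehicle control. Galactose keeps the cells reliant on respiration, and your blots will distinguish missing protein from missing function.

I would use antimycin A from a DMSO stock, and run the full-length and empty-vector strains first. If induction falls substantially without Rtg3, carry on with the twelve truncations. If it persists, save the remaining plates until you have a transcript that does depend on Rtg3, because AOX2 could not map the protein under these conditions.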